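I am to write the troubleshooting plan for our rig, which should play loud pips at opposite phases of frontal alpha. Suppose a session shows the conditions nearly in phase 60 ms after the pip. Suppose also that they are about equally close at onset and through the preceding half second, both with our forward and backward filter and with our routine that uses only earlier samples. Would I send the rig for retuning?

The 60 ms result alone would not persuade me. After loud sounds, zero-phase filtering brings well-targeted conditions nearly together at that latency. But in that situation both methods show opposite phases at onset, and the causal one still shows them afterward.

Here the separation would be missing before the pip ever played. The routine that uses only earlier samples cannot be influenced by a response that has yet to occur, and it agrees with the other estimate. So the plain reading holds, and I should suspect the targeting.

I would first check that the two conditions really have different target angles and that their event codes are saved correctly. Next I would confirm the tracked channel and the participant's alpha frequency, then measure the delay from trigger to sound in each condition. After fixing any fault, I would record a short run and compare the circular means at onset with their targets.

For this case, the plan will say to withhold the session from the phase comparison and service the rig before the next participant.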